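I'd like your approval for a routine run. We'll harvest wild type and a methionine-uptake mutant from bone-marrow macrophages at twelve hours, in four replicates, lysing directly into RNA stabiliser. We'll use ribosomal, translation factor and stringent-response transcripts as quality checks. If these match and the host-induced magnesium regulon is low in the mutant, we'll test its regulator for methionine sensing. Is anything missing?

RNA changing during harvest would be the obvious objection, and immediate stabilisation deals with it. Look instead at your quality checks, which ask a standing level to certify a process. Levels reflect losses as well as gains. A drug's active metabolite, for example, can decline within cells, possibly because they secrete it, which would make its concentration a poor guide to its production.

Your reference transcripts are likewise a poor guide to synthesis, especially as fractions of total reads. Should the mutant go quiescent, it would miss the magnesium response along with everything else, and you would wrongly blame methionine sensing.

A mutant can pass all three checks and still be unable to induce genes, so find out whether yours can. Add an anhydrotetracycline-inducible fluorescent reporter to both strains and verify it in broth. Try two-hour pulses of 300 ng/mL at one and twelve hours, against vehicle. Count all bacteria with a separate label, and plate for survivors. Begin the regulator work only if the mutant's late responding fraction holds up against a responsive wild type.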